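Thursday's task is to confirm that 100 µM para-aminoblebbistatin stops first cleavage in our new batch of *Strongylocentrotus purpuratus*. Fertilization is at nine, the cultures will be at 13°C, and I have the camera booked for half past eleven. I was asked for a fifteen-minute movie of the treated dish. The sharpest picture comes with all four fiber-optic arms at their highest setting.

That movie could end the arrest I am meant to confirm. Photostable reputation aside, 5–7 minutes under those arms can restart constriction, and even allow division, with the drug still there.

I will keep the dish under foil and document arrest with quick, dim brightfield pictures of disposable 200–300 µL samples. A separate portion can go under full light as a recovery movie. Since the evidence is qualitative and heat may contribute, I will monitor its temperature and compare it with equally warm treated siblings left dark.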